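Because functions rest on common foundations, an intervention aimed at one often disables another. In a bacterial kinase regulating polysaccharide output, changing tail tyrosines to phenylalanine prevents their phosphorylation, but probably also severs a contact between subunits. The mutant can behave as though phosphorylated, reversing the apparent role of the phosphate.

In simulated neural networks, scrambling connection strengths destroys learned wiring, but can also upset the local balance of excitation and inhibition, probably destabilising activity. An untrained network with the right overall balance can perform nearly as well as the trained one. In each case, a less disruptive comparison exposes the error.

Consider a worked case.

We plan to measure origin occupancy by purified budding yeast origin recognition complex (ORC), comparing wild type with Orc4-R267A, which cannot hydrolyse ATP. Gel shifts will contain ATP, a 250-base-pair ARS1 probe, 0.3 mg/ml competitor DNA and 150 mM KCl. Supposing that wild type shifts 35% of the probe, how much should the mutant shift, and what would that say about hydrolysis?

This design equates an altered component with a single missing function, so any collateral damage will be added to that function's account. The arginine replacement corresponds to the tyrosine swap or the scrambling, and origin binding is the collateral. The error here is exaggeration: hydrolysis will appear responsible for most of the occupancy.

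The size is a particular fact about ORC. Although normal in milder footprinting assays, R267A lacks the roughly sevenfold ATP stimulation of wild type under these conditions. Expect it to shift about 5%, much like wild type without nucleotide. The less disruptive comparison is wild-type ORC with ATPγS. Run it on the same gel, expect close to 35%, and use it whenever you need origin-bound ORC with hydrolysis suppressed in this buffer.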